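Detergent extraction is meant to show how firmly a protein belongs to the membrane patches called rafts. In the cold, however, loosely and tightly held proteins both stay put, and in the warm both dissolve. Differences emerge in between, often tried first at 20°C. A comparison works best near the point where normal samples begin to fail.

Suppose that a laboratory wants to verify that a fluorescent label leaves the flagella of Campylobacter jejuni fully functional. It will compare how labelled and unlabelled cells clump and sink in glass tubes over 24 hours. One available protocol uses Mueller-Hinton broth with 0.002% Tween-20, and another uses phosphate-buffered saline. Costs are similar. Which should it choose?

The aim is to certify something as unharmed, and an easy examination certifies the mildly harmed as well. Saline probably resembles the cold extraction, letting cells with a reduced set of flagella sink normally. A damaging label could then be approved.

Choose the broth with Tween-20. It can expose partial clumping defects that both saline and plain broth overlook. The detergent may loosen adhesion, but that explanation is untested, and the supporting evidence concerns mutants rather than labels. Start at an optical density of 1.0 at 600 nm, include a strain without flagella, and measure the top layer at the outset and at 24 hours, since stragglers can catch up by 48. If the strains match, confirm with flagellar counts and a swimming test before approving the label.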